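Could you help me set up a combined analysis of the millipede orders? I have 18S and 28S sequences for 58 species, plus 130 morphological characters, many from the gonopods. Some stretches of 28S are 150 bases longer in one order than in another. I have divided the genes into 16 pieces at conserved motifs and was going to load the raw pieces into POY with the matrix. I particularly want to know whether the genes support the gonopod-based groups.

Fix every position whose homology secondary structure establishes before you search. With whole pieces free, POY can rearrange the alignment around the gonopod tree, even under equal costs, and erase the disagreement you want to detect.

Align both genes to structural templates, confirming stems by compensatory substitutions. Enter the reliable columns as prealigned, with gaps as a fifth state. Submit each ambiguous loop or stem as a separate unaligned fragment, keeping insertions in different helices apart. Then add morphology, and compare the result with a molecules-only tree to see where they conflict.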